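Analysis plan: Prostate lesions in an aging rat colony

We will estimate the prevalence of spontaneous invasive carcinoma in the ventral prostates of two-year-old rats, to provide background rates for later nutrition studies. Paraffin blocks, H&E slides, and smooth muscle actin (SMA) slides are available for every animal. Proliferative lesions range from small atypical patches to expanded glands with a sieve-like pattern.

Rationale. Absent SMA will not define carcinoma. In MYC-transgenic mice, cribriform lesions often lose their sheath while still in situ, so that definition exaggerates invasion. The evidence is descriptive and comes from FVB mice, so its application to rats must be checked.

Staining. Adjacent sections will be stained for p63, with benign glands serving as internal positive controls. Readers will inspect every SMA-deficient border for basal cells and verify any absence at a deeper level.

Endpoints. The primary endpoint will require both infiltration of stroma or fat and complete absence of basal cells. Small buds entering stroma through SMA gaps will be reported separately as apparent microinvasion, with their basal status. Confined cribriform glands retaining basal cells will count as in situ. Prominent nucleoli will not be required, since the earliest invasion in the mouse model is less atypical than its intraepithelial precursor.

Validation. A pilot set will be read with and without p63 to estimate how often SMA alone overcalls. A veterinary pathologist will review disagreements and judge whether the criteria suit rat tissue. Counting rules will then be fixed before full scoring.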